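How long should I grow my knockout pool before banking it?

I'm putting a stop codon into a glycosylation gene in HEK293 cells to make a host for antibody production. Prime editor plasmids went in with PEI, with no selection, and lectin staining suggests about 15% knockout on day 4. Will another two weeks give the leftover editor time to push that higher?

Waiting will more likely reduce your edited fraction. After roughly 72 hours, lightly transfected neighbors tend to take over, probably because edited cells suffered more delivery toxicity. Evidence is sparse and staining lags editing, so genotype every three days until it steadies.

Before blaming the knockout, sort both populations, allow recovery, and track a 50:50 coculture for twelve days. An unchanged ratio points toward transfection.

For better yield, use a gentler reagent or integrate an editor you can select for. Give it CAG in place of CMV, and investigate disappointing editing by checking expression before the guide.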